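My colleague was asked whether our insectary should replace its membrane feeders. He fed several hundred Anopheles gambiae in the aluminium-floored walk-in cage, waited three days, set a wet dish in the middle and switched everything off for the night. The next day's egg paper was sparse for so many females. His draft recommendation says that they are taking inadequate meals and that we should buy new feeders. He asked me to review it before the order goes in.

A dish count includes only the eggs laid on the dish, and in a large, dark cage with a reflective floor, Anopheles gambiae often lay on the floor. They probably mistake the metal for water. Well-fed females could have produced this sparse paper, so it cannot yet justify the purchase.

I would repeat the collection with a dim lamp aimed at the dish all night. Two to three days after feeding, lay filter paper over a soaked sponge in a 16 cm dish, and set it beside the resting shelter before dusk. Use a cool lamp at the faintest setting that picks out the paper, with little spill onto the aluminium. Keep the normal room cycle, and make sure its timer does not cut the lamp's power.

This advice rests on experience in one facility, and the size of the loss is unknown. He should alternate lit and unlit collections, counting eggs on the dish and in marked floor patches cleaned beforehand. If production remains poor once nearly all eggs reach the dish, feeding and mating deserve investigation.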